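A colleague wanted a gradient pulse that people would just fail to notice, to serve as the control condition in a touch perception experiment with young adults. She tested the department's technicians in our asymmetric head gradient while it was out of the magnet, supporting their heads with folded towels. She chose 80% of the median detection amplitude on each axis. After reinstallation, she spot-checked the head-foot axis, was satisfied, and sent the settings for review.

The left-right control pulse may be plainly noticeable on the face. Thresholds on that axis can fall by well over 20% between bench and scanner, and a satisfactory head-foot check cannot exclude this.

Towels leave head position unknown. Because the shoulders stop people from going too far in, any error is probably outward, where each centimeter may lift the left-right threshold by some 20 mT/m. If the technicians are older than the participants, that inflates it further.

She should redo this axis in the scanner with 20–30 young adults, using the experiment's RF coil at maximum working depth. A localizer should document each glabella's offset from isocenter. She should step up to first sensation at several rise times, record its location, and fit a logistic model with amplitude, rise time, age, and offset, without discarding nonresponders. The control amplitude should come from the low-probability end of that fit and be confirmed in each participant, since individuals differ more than twofold.

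The size of the position effect is uncertain across coils. Extra runs 2 and 4 cm footward will establish it for ours.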